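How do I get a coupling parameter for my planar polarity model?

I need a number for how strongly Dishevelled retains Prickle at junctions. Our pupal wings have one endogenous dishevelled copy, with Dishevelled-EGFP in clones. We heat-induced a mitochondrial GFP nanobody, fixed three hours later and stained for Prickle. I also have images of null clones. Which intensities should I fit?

Most people would fit the ratio of junctional Prickle in the clone to that in adjacent cells, taking the null as the maximum effect. That could make strong coupling look negligible.

Released Prickle can return to membranes within an hour, so your samples may show recovery. Release can also spread into distal neighbors, corrupting your denominator. Nor is the null a ceiling, since Prickle stays largely junctional there, perhaps through adaptation.

Collect these data before fitting:

1. Fix as induction ends, then hourly, alongside heat-only, nanobody-only and uninduced controls.
2. Measure cytoplasmic Prickle in a constant circle that avoids membranes, cell by cell outward, keeping proximal and distal sides separate. Average per wing and normalize where the profile flattens.
3. Score asymmetry separately, because returning Prickle can be unpolarized.
4. Stain for Dishevelled. Trapping can act dominantly, so your model cannot assume that the untagged pool still works.

Confirm the release by protease cleavage, then fit the profiles over time and distance. Two endogenous copies might buffer better, so test that before applying your parameter to other genotypes.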